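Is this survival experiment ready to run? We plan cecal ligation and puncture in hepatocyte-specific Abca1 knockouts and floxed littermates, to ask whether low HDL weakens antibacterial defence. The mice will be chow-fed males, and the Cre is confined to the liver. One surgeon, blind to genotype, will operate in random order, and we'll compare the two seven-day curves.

Best answer: Surgical bias is the usual objection, but your blinding and randomisation cover it. I'd look instead at your use of one organ to change something that the whole body draws on. A deletion can stay perfectly local while distant tissues lose their raw material, and the shortage may only matter in an emergency.

Mouse adrenals stock cholesterol from HDL to make corticosterone. When SR-BI is overexpressed in the liver, they can be nearly empty at rest and respond weakly to sepsis, although they hardly express the transgene. The liver probably takes their share. Your deletion may not do this, but if it does, you'll count deaths from adrenal insufficiency as failures of antibacterial defence.

So it isn't ready yet. Stain adrenal cryosections with Oil Red O, about five mice per group, and compare septic corticosterone in about eight per genotype. Then split both genotypes between vehicle and replacement. The overexpresser regimen is 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate subcutaneously straight after surgery, followed by half doses daily for four days. Steroids can make the curves converge by killing more controls, so claim rescue only if treated knockouts outlive knockouts on vehicle.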